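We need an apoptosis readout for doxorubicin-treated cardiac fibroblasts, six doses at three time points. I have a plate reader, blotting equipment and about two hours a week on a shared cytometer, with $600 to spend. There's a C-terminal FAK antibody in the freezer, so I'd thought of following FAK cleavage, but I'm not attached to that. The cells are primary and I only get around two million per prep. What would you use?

I'd use a luminescent caspase-3/7 assay such as Caspase-Glo, which avoids doxorubicin's fluorescence. A 10 mL kit should fit your budget and covers three preps in white 384-well plates at 25 µL per well.

Seed about 2,000 cells per well in 25 µL, in triplicate, with one plate per time point. Try 0.03 to 10 µM at 8, 24 and 48 hours, including vehicle, cell-free blanks and 1 µM staurosporine for 4 to 6 hours. Add reagent without washing and read after an hour. Stain parallel wells with crystal violet, since low signal can mean cell loss.

Confirm one or two conditions by annexin V-APC/DAPI cytometry, including floaters. If your reader lacks luminescence, use Ac-DEVD-AMC with doxorubicin-only blanks. Skip FAK, which needs too many cells and isn't apoptosis-specific. DNA damage can also induce FRNK, a separately transcribed 40 kDa form of FAK's C-terminus that your antibody couldn't reliably tell from a cleavage fragment.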